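Catheter pieces implanted in rodents are meant to reveal whether an antibiotic kills attached bacteria. Intact pieces can make a good drug look inactive, probably because tissue seals the bacteria in, so they are best split lengthwise.

Kidney stone cultures are meant to reveal infection, but brief hand grinding can miss microbes that beating to a slurry recovers. These probably remain inside the chips. Both tests appear to overlook what stays enclosed.

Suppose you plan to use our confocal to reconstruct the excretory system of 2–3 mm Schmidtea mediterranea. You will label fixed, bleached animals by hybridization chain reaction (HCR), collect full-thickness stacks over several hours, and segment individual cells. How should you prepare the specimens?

Your targets are also enclosed, and restricted passage lowers a readout without announcing itself. Surrounding tissue acts like the plug or stone, so deep tubule cells may drop out and leave false gaps. Splitting or grinding would ruin your anatomy, so we recommend a chemical treatment.

Incubate bleached animals in DEEP-Clear S1 solution for 30 minutes at 37°C. Cells become markedly brighter and deep labeling more even, plausibly through lipid extraction and loosening. Skip proteinase K, which mainly assists penetration and doesn't improve on S1. Wash out probes four times for 30 minutes at room temperature, for about three times the signal of 37°C washes, and bring a biological negative. Mount in ProLong Glass to prevent drift. Please avoid Scale S4, which leaves no HCR fluorescence to image.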